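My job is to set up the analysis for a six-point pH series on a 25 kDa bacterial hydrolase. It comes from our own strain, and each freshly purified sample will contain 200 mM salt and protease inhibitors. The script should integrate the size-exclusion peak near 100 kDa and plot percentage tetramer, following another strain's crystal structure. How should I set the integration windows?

Degradation would be most people's first concern, but fresh protein with inhibitors makes it unlikely.

The label on the window matters more than its edges. I'd be turning one migration coordinate into an identity, and anything else with that mobility would silently join the total. Plasmid counts go wrong this way when a circle, once cut open, runs on top of a linear plasmid and the gel shows one band.

Here a compact 150 kDa hexamer could sit in my 100 kDa window, and rapidly exchanging forms could merge there too. I'd overestimate tetramer and might miss a change of assembly with pH altogether.

So agreement with the crystal isn't enough to name that peak. First I'll align the two sequences, watching for cysteines, because just one can shift a population towards hexamers. I'll run SDS-PAGE with and without reductant across the series. Then I'll obtain individual masses by mass photometry near 100 nM and native mass spectrometry at several micromolar concentrations, with and without DTT if linked dimers appear. Photometry will miss my monomer. Until those masses identify what the windows contain, the script will report only apparent mass and peak area.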